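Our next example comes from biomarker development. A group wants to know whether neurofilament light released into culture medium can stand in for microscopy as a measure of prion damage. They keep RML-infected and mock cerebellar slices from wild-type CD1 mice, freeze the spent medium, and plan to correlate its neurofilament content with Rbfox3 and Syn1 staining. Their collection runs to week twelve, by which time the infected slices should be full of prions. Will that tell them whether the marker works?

Probably not, because validating a damage marker requires samples with damage in them. These slices keep approximately the same calendar as an infected mouse. The prion load stops climbing at around eleven weeks, yet staining is not expected to fall detectably until around twenty. A correlation at week twelve would mostly reflect culture variation, and a good marker might be thrown away.

I would have them collect medium throughout a 24-week culture, which healthy slices can survive, with a reserve batch in case of failure. They should fix some slices every four weeks and keep the largest share for days 140 and 168. For each slice, they average the stained area over three confocal fields in the granule layer. Then they establish that infected slices have lost signal against equally old mocks, and only then relate that loss to neurofilament release.

Keep the early medium, too. The onset is only loosely established, and subtle injury could come sooner. And if they change species, brain region or prion strain, they need a fresh pilot.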